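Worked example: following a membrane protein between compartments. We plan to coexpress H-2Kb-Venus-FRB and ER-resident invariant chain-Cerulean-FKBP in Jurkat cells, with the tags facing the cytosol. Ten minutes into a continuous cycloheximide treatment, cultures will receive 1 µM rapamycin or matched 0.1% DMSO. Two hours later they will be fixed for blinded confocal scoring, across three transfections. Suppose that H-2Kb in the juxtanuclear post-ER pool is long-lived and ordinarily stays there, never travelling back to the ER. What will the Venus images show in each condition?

Rapamycin binds FKBP, and that complex then binds FRB. Because both tags here are attached to membrane proteins, they can join only when they come within molecular reach of each other. The anchor stays in the ER, so it captures H-2Kb that is already there or that travels there. It does not pull H-2Kb out of a separate compartment. Cycloheximide stops new synthesis, so the images follow protein that existed at the start.

Under our supposition, the juxtanuclear molecules never reach the anchor, and they are stable enough to outlast the two-hour treatment.

Might rapamycin disperse this pool by itself and imitate trapping? Its main cellular action is inhibition of mTORC1, which reduces translation and promotes autophagy. Translation is already blocked in both conditions, and mTORC1 inhibition does not ordinarily dismantle the Golgi region or merge it with the ER, as brefeldin A does. A false trapping pattern would require much of the pool to relocate into the nuclear envelope and reticular network within two hours, and there is no good reason to expect that.

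Both conditions will therefore show a persistent, compact juxtanuclear Venus signal, distinct from the Cerulean-labelled ER. In DMSO cells, any H-2Kb that began in the ER may fade from it as export continues. With rapamycin, that ER fraction will be held in place and overlap with Cerulean, so the ER may look somewhat brighter and the juxtanuclear spot slightly dimmer than in controls. Any surface signal should look similar in both.

Across the three transfections, blinded scoring should find about the same proportion of cells with a juxtanuclear pool in each condition. Rapamycin will not empty that pool into the ER.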